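**Handbook: testing variants for assembly defects**

A rice leaf soaked in ClearSee turns transparent, but the green fluorescent protein inside may go dark. Other fluorescent proteins withstand the same brief fixation and clearing. Poor entry of fixative is a possible cause, and the consequence is that expressing cells look empty.

Bacteria making an awkward fusion protein can become leaky, letting a protease meant for their surface digest their contents. The usual anchored control may persist, possibly because it is sheltered. The fusion's disappearance then wrongly suggests that little of it was inside.

In both cases, proteins differ in how well they endure the assay, and this masquerades as a difference in the original sample.

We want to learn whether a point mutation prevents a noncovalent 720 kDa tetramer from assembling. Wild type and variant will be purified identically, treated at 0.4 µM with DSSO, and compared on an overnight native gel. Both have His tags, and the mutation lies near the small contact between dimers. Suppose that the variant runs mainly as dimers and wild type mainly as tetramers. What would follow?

An assembly defect would not yet follow. Treatment and electrophoresis stand where clearing and protease stood, and wild type may simply be the hardier protein. A DSSO-treated tetramer can be whole in solution yet run as dimers, possibly because modified lysines weaken its interface. We could underestimate the variant's assembly and wrongly call the residue essential. The defect could also be real, so test it.

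1. Keep all samples, including those with dimer bands.
2. Run both proteins, treated and untreated, by size-exclusion chromatography at similar concentrations in physiological buffer. Use a resin resolving 360, 720 and 1,440 kDa.
3. If the variant elutes as tetramer, report it as assembled, even with few cross-links between its dimers.
4. If only treated variant dissociates, report sensitivity to DSSO.
5. If untreated variant dissociates too, confirm this by another solution measurement at the working concentration.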